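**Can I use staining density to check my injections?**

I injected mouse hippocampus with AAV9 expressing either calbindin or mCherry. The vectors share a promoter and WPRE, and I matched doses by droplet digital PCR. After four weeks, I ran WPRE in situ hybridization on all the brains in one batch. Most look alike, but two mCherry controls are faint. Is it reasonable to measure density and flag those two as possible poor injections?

**Best answer**

A hasty report that passed those two mice because "controls stain weakly" could leave failed injections in your dataset. That allowance belongs to vectors without an open reading frame. Their RNA tends to give sparse puncta even after good delivery, probably because it stays in the nucleus or decays faster. Your control encodes mCherry, so both of your vectors make translated messages, and both should give signal that fills cells.

Go ahead with your density check. Outline the hippocampus at matched levels, image with fixed settings below saturation, and subtract the background measured in uninjected tissue. Average the sections to get one value per mouse, then compare each mouse with the others given the same vector.

For the two faint animals, inspect the needle tracks, neighboring sections and surgical records for a miss or reflux. Check tissue RNA quality with a housekeeping probe, since poor preservation also weakens staining. Then apply your usual exclusion rule, blind to the experimental outcome. Faint labeling here is a fair reason to suspect the injection or the assay.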